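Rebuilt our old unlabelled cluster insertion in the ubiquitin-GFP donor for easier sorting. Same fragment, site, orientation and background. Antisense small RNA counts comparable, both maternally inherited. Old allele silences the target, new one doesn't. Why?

Most likely the marker. A strong promoter inside a cluster may change how its transcripts are made or routed, giving plentiful but inactive small RNAs, though the mechanism is uncertain.

Readthrough could make double-stranded RNA and hence siRNAs, which can silence poorly in the germline. Split the existing reads by length. Assuming flies, a shift from 23 to 29 nt with a 5′ U bias to a sharp 21 nt peak would be telling.

If they're still piRNAs, sense readthrough may be soaking them up, which strand-specific RT-qPCR would support. Otherwise, compare their 5′ ends, as similar totals can hide the loss of effective guides.

Even if the reads look normal, I'd excise the marker, confirm by PCR and retest. If it isn't flanked by recombination sites, delete it with Cas9 or rebuild with loxP sites. Even an eye-specific marker such as 3xP3-DsRed can interfere. Allow a few maternal generations before judging the result, and use the old allele meanwhile.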